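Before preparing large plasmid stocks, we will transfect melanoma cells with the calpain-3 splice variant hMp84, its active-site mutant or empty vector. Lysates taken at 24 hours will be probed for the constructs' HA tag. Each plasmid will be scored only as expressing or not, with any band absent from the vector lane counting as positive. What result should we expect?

Whenever a protease is compared with its disabled counterpart, I check whether the prediction needs the disabled one to stay whole. It may not, since it loses only its own cutting. Indeed, both forms of hMp84 give full-length protein and similar fragments in melanoma cells, probably through other proteases, although essentially only the wild type harms the cells.

That would mislead anyone inferring activity or stability from the difference between lanes. This proposal draws no such inference. A tagged fragment proves expression just as a full-length band does, whichever enzyme produced it, and substantial full-length protein remains at 24 hours anyway.

If the plasmids work, expect both to score positive against the vector lane. Run the blot as written, and prepare stocks of those that pass.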